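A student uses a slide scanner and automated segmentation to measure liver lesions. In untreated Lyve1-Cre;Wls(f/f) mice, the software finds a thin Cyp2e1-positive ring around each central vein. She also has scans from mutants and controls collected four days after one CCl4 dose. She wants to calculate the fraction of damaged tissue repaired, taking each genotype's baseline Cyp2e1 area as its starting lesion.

1. Cyp2e1 area is the usual guide to expected damage, so why does it fail here?

Mice already lacking endothelial Wls can retain stained cells yet show no injury. Her calculation would count undamaged tissue as repaired.

2. Can she assume that every thin ring means protection?

No. Other zonation mutants still sustain damage. She should measure day 2 necrosis and ALT/AST in each genotype, adding earlier blood samples because the Wls evidence is slim.

3. How can she measure repair?

She should administer CCl4, then induce deletion with Cdh5-CreERT2, and verify that initial injury matches identically treated controls.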